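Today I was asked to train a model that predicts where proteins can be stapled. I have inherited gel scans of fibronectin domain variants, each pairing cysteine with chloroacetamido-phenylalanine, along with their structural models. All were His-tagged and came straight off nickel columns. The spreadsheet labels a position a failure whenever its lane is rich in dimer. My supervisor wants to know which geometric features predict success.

With this electrophile, even well-placed staples can yield dimers after His tagging and nickel purification. My model could therefore learn from false failures. Before fitting anything, I need those variants remade with a TAA stop ahead of the tag, purified by ion exchange suited to their isoelectric point, and held overnight near pH 8.5. I will assign labels from the new gels and confirm closure by a 36 Da loss. The evidence is thin and comes from myoglobin, so I will run the tagged material alongside to check.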